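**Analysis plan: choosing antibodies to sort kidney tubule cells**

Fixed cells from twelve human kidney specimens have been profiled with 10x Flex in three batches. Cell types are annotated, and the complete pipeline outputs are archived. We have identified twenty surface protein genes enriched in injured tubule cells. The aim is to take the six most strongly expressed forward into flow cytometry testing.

Candidate selection will begin with per-probe means. A gene's probes can differ over a hundredfold in yield, so ranking default totals could reward candidates simply for having more working probes.

We will restrict the raw probe matrix to called cells, pool all specimens, and average each probe's counts with zeros included. Probes below 20% of their gene's highest probe mean will be removed, using one list for all batches. Each cell's retained counts will be summed by gene, divided by the number of probes retained, and normalized before ranking.

We will report how many probes remain and flag genes too sparse for dependable ratios. Dominant probes will be checked for signal in unexpected cell types, and excluded probes for useful signal in rare ones.

Because the threshold is a rule of thumb and any gain in accuracy is unproven, we will inspect the ratios and also rank using 10%, 30%, and default sums. Candidates whose selection changes will be marked uncertain. Flow cytometry will decide the final panel.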